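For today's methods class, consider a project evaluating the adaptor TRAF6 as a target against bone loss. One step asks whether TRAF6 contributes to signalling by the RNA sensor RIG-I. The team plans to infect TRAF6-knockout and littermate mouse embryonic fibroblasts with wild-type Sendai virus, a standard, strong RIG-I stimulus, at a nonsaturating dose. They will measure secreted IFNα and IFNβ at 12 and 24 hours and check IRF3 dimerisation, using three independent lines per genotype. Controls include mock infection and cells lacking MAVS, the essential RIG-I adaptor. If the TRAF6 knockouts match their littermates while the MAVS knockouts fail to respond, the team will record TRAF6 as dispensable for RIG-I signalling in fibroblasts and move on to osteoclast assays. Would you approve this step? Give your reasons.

What would equal interferon in these wells actually tell me? Virus has to enter, make RNA, trigger RIG-I and MAVS, and drive transcription and secretion despite its own countermeasures. I need to know whether TRAF6 could matter while that final amount stays unchanged.

A ceiling could conceal a contribution, but the dose is nonsaturating and there are two time points. An odd cell line is unlikely to explain agreement across three per genotype. An unrelated sensor could supply the interferon, but the silent MAVS knockouts exclude that, and Sendai is known to favour RIG-I over MDA5.

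The virus itself bothers me more. I know that wild-type Sendai makes C and V proteins, which interfere with interferon induction and signalling. I would be measuring whatever response survives that interference. If the virus already suppresses the part that TRAF6 supports, deleting TRAF6 could change nothing, even with plenty of interferon remaining. The MAVS control would still look perfect, because it removes every branch together. I cannot say this masking occurs, but nothing in the design excludes it.

Do the readouts cover those branches? MAVS activates both IRF3 and NF-κB, and TRAF6 is best known for the latter. IRF3 dimerisation does not report NF-κB. The IFNβ promoter does use it, but strong IRF activity can sustain output when NF-κB is reduced. Thus all the measurements could match while inflammatory signalling is impaired. Other TRAFs might truly compensate, so dispensability remains possible, but I am fairly confident that this experiment cannot establish it. For a drug target, that could mean false reassurance about antiviral defence.

I would not approve the decision rule as written. I would have the same lines, including the MAVS knockouts, also receive a nonsaturating dose of transfected 5′-triphosphate double-stranded RNA, which triggers RIG-I without viral antagonists, and measure IL-6 alongside interferon as an NF-κB-dependent output. If the genotypes still match, the team can record TRAF6 as dispensable in these fibroblasts and move to osteoclasts.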